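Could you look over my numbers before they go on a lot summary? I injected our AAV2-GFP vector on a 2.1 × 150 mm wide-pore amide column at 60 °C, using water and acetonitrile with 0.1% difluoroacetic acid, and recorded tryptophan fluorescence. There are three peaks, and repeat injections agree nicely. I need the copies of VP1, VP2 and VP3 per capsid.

Reinject at 25 °C before you calculate anything. Heat weakens retention in this amide-HILIC separation, so VP1 runs into VP2 and loses area to it. At 60 °C, the VP1:VP2 ratio can read about half its cool value, even with three visible peaks and matching replicates.

Load at 85% acetonitrile, then run from 64.5% to 58.5% over 21 minutes at 0.1 mL/min, allowing for later elution. Expect VP3, then VP1, then VP2, and integrate any small peak just after VP3 separately.

The evidence for 25 °C is narrow, so compare it with 45 and 60 °C on your column. Choose by VP1/VP2 resolution, provided recovery and carryover are acceptable.

Calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A is peak area and W is tryptophan count. That correction cannot undo overlap. Cross-check by intact mass spectrometry, bearing in mind that neither detector gives absolute composition. If the pair still overlaps and you have no independent check, put a combined VP1 plus VP2 figure on the summary.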